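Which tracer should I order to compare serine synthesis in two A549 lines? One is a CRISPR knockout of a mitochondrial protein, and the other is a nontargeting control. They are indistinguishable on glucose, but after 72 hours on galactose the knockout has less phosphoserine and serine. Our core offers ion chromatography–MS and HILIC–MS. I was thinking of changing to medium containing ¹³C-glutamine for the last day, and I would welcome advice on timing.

Order [U-¹³C₆]glucose and give it for minutes. Even a day of glutamine tracing puts little label into 3-phosphoglycerate (3-PG), so you would be comparing tiny signals. The medium change also disturbs the cells, and fresh serum brings unlabeled glutamine. Galactose, meanwhile, feeds glycolysis slowly.

You may worry that glucose will rescue your knockout, but a block that took days to develop can remain visible through a brief pulse.

Grow both lines on galactose as usual, seeding for equal numbers at harvest. Add a small volume of concentrated tracer directly to the medium already in the wells, using the lowest dose that labels 3-PG well in a pilot. Quench at least three wells per line at each of 10 and 30 minutes.

After natural-abundance correction, calculate M+3/(M+0 + M+1 + M+2 + M+3). Confirm that 3-PG labeling is substantial and similar between lines. Lower phosphoserine and serine labeling then points to a block beyond 3-PG.

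This does not give absolute flux on galactose. Validation is limited, so check that your unpulsed pool sizes agree.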